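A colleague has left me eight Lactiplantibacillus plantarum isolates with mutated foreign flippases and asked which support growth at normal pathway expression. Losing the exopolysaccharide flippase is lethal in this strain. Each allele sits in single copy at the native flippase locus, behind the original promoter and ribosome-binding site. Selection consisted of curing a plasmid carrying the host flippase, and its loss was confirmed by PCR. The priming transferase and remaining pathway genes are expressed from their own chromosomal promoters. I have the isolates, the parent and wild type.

My first thought is whether these cells had an easier time during selection than they would in wild type. That can happen when the initiating enzyme runs from an inducible promoter. Weak flippases may then survive selection and fail at native expression, even if the selection strain makes almost normal amounts of polymer with its own flippase.

Here, though, the priming transferase was under its own promoter all along. The variants were also at native dosage, and the plasmid is gone, so there is no spare copy to leak. These cells have already faced the conditions my colleague is asking about. A second background would add nothing, and ordinary confirmation will do.

1. I will streak each isolate to single colonies and sequence its flippase allele.
2. I will assay polymer and discard any isolate making none, since shutting down the pathway is another way to survive.
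3. I will put each remaining allele into the same locus of a fresh parent while it still carries the plasmid. That separates the allele from any suppressor in the original isolate.
4. I will cure the plasmid from several independent transformants per allele and verify its loss. The native flippase will be my positive control, and the unmutated foreign gene my negative control. A real rescuing allele should readily give plasmid-free colonies in each rebuild.
5. I will measure polymer per cell mass in the rebuilt strains and compare yield, colony size and cell shape with wild type grown alongside them.

Any allele that rescues again and makes polymer can be reported as supporting growth at normal pathway expression in this host. If its yield is low or its colonies are small, I will describe it as partially functional and include those measurements. I can start streaking this afternoon.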